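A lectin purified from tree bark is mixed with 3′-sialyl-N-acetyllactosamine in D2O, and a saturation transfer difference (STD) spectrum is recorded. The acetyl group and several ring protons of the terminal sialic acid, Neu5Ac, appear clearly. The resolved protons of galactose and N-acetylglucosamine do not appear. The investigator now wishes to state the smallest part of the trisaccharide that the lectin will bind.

This spectrum places Neu5Ac against the protein, but it cannot show that Neu5Ac is enough. Saturation reaches nonexchangeable ligand protons within about 5 Å of protein protons, and hydroxyl hydrogen bonds are not directly seen in D2O. Galactose may bind through O4 and C6, whose nearby protons lie in a crowded region, while H1 and even H3 at the linkage stay silent. Such a residue can provide roughly a third of the interface and be essential for detectable binding.

The minimal ligand is therefore found by changing the ligand.

1. Calculate STD = (Ioff − Ion)/Ioff for each resolved proton, using the intensities with off-resonance and on-resonance irradiation. List overlapped protons as undetermined.
2. Prepare matched samples of the parent, its 6′ linkage isomer and 2-O-methyl-α-Neu5Ac. Begin with 25–50 µM protein, 1–2 mM ligand, 2 s saturation and 285–288 K.
3. For an internal positive control, mix the isomers and distinguish them by their Neu5Ac equatorial H3 shifts. Retest a silent isomer alone, because competition can conceal it.
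4. Read the three results together. If only the parent binds, galactose and its linkage probably matter. If all bind, Neu5Ac suffices, although affinities may differ. Failure of the isomer alone suggests a steric clash, while failure of the glycoside alone suggests extra contacts that tolerate either linkage.
5. Confirm the interpretation by competition, affinity measurements or a structure of the complex. Loss of signals with a folded, site-blocking mutant supports specific binding.

Report a negative as no detectable binding at the concentration tested. Tight, slowly dissociating ligands can also be silent and require another assay. The evidence for hidden requirements is too limited to say how common they are, so let these comparisons decide for each protein.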